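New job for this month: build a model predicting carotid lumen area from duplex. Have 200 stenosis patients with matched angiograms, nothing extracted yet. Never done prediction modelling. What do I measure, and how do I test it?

Start with a linear regression of log minimal lumen area on log peak systolic velocity (PSV), then see whether lesion length and a few other measurements improve it. Area varies roughly inversely with velocity, so logs suit the problem.

First check what the angiograms are. CTA gives area directly, on thin slices perpendicular to the lumen, whereas ordinary catheter views give diameters, which I would predict instead. Measure blinded to duplex, with fixed window settings, and have a second reader repeat 30 to show how noisy your reference is. Use scans within about three months of each other with no intervention between. Exclude occlusions and stents, and handle near-occlusions separately because their velocities can fall.

Extract ICA peak systolic and end-diastolic velocities, total lesion length, common carotid PSV and diameter, B-mode residual lumen where visible, contralateral severe disease, age and sex. Also record scanner, angle and calcific shadowing to help explain failures. Pilot the spreadsheet on 20 patients, as the angiogram measurements will take most of your month.

In stenoses of at least 50%, velocity tends to track length divided by area once lesions exceed about 7 mm, so PSV alone can make long ones look too tight. This may not hold everywhere, so check whether adding log length reduces cross-validated error and removes any trend in errors with length. Measure the whole narrowing where it looks longest, on both angiogram and duplex. Your final model needs the duplex length, so check its agreement with angiography and between readers.

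Choose about six to eight predictors before looking at results, and avoid stepwise selection. Use one artery per patient, chosen by a fixed rule, or keep both sides together during validation. Use multiple imputation if more than a few values are missing. A spline helps if the residuals curve, and ridge regression helps with strongly correlated velocities, but 200 patients is too few to expect gains from elaborate machine learning.

Test with tenfold cross-validation repeated about 20 times, redoing any imputation and tuning inside each fold. A single training and test split wastes data at this size. Convert predictions back to mm², plot observed against predicted area, and report mean absolute error, calibration slope and 95% prediction intervals, checking the tightest stenoses separately. Decide beforehand what error would be clinically acceptable, and keep the PSV-only model if the larger one barely beats it.

Finally, refit on all 200 and write it up using the TRIPOD+AI checklist. It will need testing at another centre before clinical use.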